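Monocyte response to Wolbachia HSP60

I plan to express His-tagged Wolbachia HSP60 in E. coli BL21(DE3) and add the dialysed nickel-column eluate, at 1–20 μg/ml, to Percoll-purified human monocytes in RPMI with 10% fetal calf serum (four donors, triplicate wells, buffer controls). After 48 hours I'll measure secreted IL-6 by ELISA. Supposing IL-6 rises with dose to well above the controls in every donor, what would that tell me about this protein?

Consider what the monocyte meets when your eluate arrives. Alongside HSP60 comes E. coli lipopolysaccharide, which commonly survives nickel purification and stays inside dialysis tubing as aggregates or bound to protein. Within minutes, serum LPS-binding protein delivers it to CD14 and TLR4. Within hours the cell is secreting IL-6, which accumulates until you collect it at 48 hours. Cells given buffer never meet this stimulus.

Would there be enough to matter? Monocytes respond to roughly 10–100 pg/ml of LPS, so at your lowest dose, contamination of only 0.001–0.01% by mass would suffice. An untreated nickel eluate is likely to exceed that. Because the contaminant rises with the protein dose and nearly everyone responds to it, an entirely inert HSP60 could give your result in all four donors.

The result would therefore show that the preparation stimulates monocytes, but would tell you essentially nothing about HSP60 itself, and endotoxin would be my leading explanation. Remove it, or express the protein in ClearColi or a eukaryotic host, then measure what remains with a Limulus assay and spike recovery. Compare the cleaned protein with a matching LPS dose and an unrelated His-tagged protein prepared identically. Protein-dependent activity should disappear after proteinase K digestion and survive polymyxin B at a dose that blocks your LPS control. Boiling alone won't settle it, because heat can also weaken dilute LPS, and TLR4 blockade could inhibit either candidate.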